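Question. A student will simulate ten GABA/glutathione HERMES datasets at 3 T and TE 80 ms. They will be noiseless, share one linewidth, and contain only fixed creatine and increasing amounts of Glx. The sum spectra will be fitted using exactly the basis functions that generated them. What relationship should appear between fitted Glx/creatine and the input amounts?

Model answer. Ranking samples by a weak signal can fail when noise, peak shape or unmodelled neighbours disturb the fit. In adults, overlap may explain why sum-spectrum Glx, despite avoiding subtraction, can vary more than GABA difference-spectrum Glx and depend on linewidth. Neither reliably matches short-TE PRESS rankings, even rescaled. Labs report mixed results, so this needs checking in human data.

These simulations contain none of those disturbances. The model describes each spectrum exactly, and only the Glx amplitude changes. The student should fit the sums as planned and plot fitted against input ratios, expecting a straight line of slope one with all ten in the correct order.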